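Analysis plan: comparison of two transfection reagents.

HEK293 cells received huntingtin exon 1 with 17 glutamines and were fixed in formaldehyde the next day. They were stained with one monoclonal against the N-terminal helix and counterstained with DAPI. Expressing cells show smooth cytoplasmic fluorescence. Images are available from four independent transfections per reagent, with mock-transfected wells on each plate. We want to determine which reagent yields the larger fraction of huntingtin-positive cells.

**Choice of readout.** Counts based on one huntingtin antibody can mislead when the objects are inclusions, whose rims and interiors may offer different epitopes. Such work calls for co-staining with a second clone. Our construct carries a short, normal-length glutamine tract and remains soluble under these conditions, consistent with its smooth distribution. N-terminal antibodies label diffuse protein well, so the existing stain will serve as the sole readout.

**Measurement.** Nuclei will be segmented from DAPI, and mean antibody intensity will be measured in the adjacent cytoplasm after background subtraction. A cell will be called positive if it exceeds the 99th percentile of mock-transfected cells on the same plate. Cells touching the image border will be excluded. The analyst will be blind to reagent and will use identical segmentation settings throughout.

**Comparison.** For each transfection, the number of positive cells will be divided by the total number of cells scored. We will report the mean difference between reagents with a 95% confidence interval, using the transfection as the experimental unit. Cells per field will also be reported to reveal any cell loss.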